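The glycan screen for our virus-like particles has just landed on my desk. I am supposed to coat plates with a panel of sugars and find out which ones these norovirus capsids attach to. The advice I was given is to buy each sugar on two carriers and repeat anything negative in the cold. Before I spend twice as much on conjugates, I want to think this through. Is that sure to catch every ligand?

No, it is not. I should expect it to recover an occasional ligand, with some glycans staying negative on both carriers. It is still worth doing, because one blank well cannot establish non-recognition.

Norovirus-like particles can bind a glycan on human serum albumin and miss it on polyacrylamide. That is established for a canine strain, so for ours I won't treat either carrier as superior or as a substitute for the other. Weak binding can also appear at 4°C where 37°C gives none, though this rests on a few experiments.

I will coat both conjugates side by side at 1 μg per well. A hit on only one counts if unrelated glycans on that carrier stay blank. Negatives get another run with 4°C incubations, and cold hits get labelled with their temperature. Phenotyped saliva at 1:1,000 will let me cross-check the pattern on natural glycans, without identifying an exact ligand.

I am ordering both sets, and I will write up whatever stays blank as "no binding detected," naming the conjugates and temperatures.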